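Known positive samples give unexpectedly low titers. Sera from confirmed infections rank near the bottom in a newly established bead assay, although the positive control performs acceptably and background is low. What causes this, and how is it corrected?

The likeliest cause is a hook (prozone) effect, in which very strong sera read falsely low while a moderate positive control behaves normally. Test a few affected sera at 1:100, 1:1,000, 1:10,000 and 1:100,000 alongside the control. A signal that rises on dilution confirms a hook or related interference.

In a no-wash assay, excess antibody consumes the detection reagent, so add washes before detection. In a washed assay, complement deposition or competing IgM can block detection. Compare untreated serum with serum containing 10 mM EDTA or heated at 56°C for 30 minutes, where recovery points to complement. Then adopt whichever treatment works and run samples at two dilutions on the falling part of the curve.

If your titers are EC50s, also overlay the unscaled curves. Sera can plateau at very different heights on beads, and EC50 marks only each curve's own midpoint, so a weak serum can outrank a strong one. If heights differ widely, rank by background-subtracted area under the curve over a common log-dilution range, and check that ranking against an independent quantitative assay.

If the signal is low and simply falls with dilution, check sample timing and isotype. Sera from the first week or two of infection may contain little IgG, so try IgM detection or convalescent samples, and confirm that the secondary covers the relevant species and subclasses.

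If well-timed sera are still low, suspect the antigen. Coupling can hide conformational epitopes, or the strain may be mismatched, while a monoclonal or hyperimmune control still binds. Test the same sera by ELISA with that antigen. Good ELISA signals favor switching to tag or biotin capture, whereas failure in both calls for a different antigen, checked against an established assay.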